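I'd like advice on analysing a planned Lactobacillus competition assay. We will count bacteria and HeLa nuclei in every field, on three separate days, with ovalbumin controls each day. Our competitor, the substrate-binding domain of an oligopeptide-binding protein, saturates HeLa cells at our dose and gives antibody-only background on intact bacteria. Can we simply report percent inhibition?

Uneven cell density needn't trouble you, since counting nuclei lets you express bacteria per cell. What matters for the calculation is whether material borrowed from one partner can still cling to both, creating attachments while it blocks others. Full-length adhesins can do so, sometimes turning an expected decrease into a tenfold increase.

That requires a hold on the bacterium, which your domain lacks, so the ordinary analysis is valid. For each day, divide bacteria per cell by the ovalbumin value to get R, and calculate 100 × (1 − R). Report the mean and spread of the three daily values, and read any reproducible inhibition as the domain blocking sites that the bacteria use.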